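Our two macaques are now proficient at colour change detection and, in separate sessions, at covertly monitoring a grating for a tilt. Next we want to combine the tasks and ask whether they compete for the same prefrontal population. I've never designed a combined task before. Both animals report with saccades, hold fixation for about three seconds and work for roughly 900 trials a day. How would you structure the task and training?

I'd nest the grating task inside the memory delay. Try 300 ms of fixation, a 400 ms colour sample, a 1,500 ms delay with the grating present, then the colour test, which fits within their three seconds. On half the trials, the grating tilts and a saccade to it ends the trial. Otherwise, they report the colour change. Each trial then needs only one saccade, and both tasks stay relevant.

Include both single tasks with matched displays and timing, cued by fixation shape. Around 200 trials of each and 500 combined allows for perhaps two colour locations crossed with two grating locations, covering same and opposite hemifields.

Train by alternating the familiar tasks in blocks within a session, then interleaving them with cues. Next add each task's stimuli as irrelevant distractors in the other, and finally introduce combined trials with large tilts and one colour. Advance after several days near 80%, and expect weeks to months. If either animal abandons a task, raise its reward temporarily, then equalise before recording.

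Analyse the delay before any tilt, training decoders on single tasks and testing on combined trials. Competition predicts weaker information about one or both, though also retrain on combined trials to distinguish loss from recoding. Vary tilt onset so they must monitor throughout, and log microsaccades. Nesting can favour the inner task in people and might in monkeys, so if only colour suffers, try starting and testing both tasks together before concluding that monitoring is independent of memory.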